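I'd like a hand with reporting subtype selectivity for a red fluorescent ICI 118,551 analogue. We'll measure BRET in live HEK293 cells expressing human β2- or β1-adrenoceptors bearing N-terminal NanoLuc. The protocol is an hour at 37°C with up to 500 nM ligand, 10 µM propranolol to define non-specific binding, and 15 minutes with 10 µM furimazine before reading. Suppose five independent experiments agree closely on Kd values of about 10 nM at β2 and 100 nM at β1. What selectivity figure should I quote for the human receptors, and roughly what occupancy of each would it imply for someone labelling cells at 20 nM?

Your signal comes from fluorophore within roughly 10 nm of NanoLuc, so free ligand contributes very little. Ligand dissolved in the membrane can give bystander BRET, but without receptor binding you would see an approximately linear rise that propranolol did not displace. At 10 µM, propranolol is roughly a thousand times its dissociation constant or more at both subtypes, enough to outcompete 500 nM probe. The saturable, displaceable component therefore reports receptor binding. Differences in transfer efficiency between the constructs change the plateau height without moving the Kd.

I did consider whether the tag could distort affinity. To create your whole selectivity, it would have to shift one subtype tenfold relative to the other. NanoLuc sits on a flexible N-terminus, while this pharmacophore binds within the transmembrane bundle, and β-adrenoceptors generally tolerate N-terminal tags with little change in antagonist affinity. A shift that large is unlikely. Nor does lower selectivity than the parent ICI 118,551 implicate the tag, since adding a linker and dye makes a different ligand.

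The β1 curve is also less complete, reaching about 83% occupancy at 500 nM. That loosens its fitted plateau somewhat, but five times Kd with non-specific binding defined is enough to make a severalfold error unlikely.

I would quote about tenfold selectivity for human β2 over β1, with pKd values of about 8.0 and 7.0, stating that these were measured by NanoBRET on tagged receptors in live cells at 37°C. At 20 nM free ligand and equilibrium, occupancy is 20/(20 + 10), or about 67%, at β2 and 20/(20 + 100), or about 17%, at β1. Someone labelling cells would thus get a fourfold occupancy preference, with appreciable β1 labelling wherever that subtype is abundant.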